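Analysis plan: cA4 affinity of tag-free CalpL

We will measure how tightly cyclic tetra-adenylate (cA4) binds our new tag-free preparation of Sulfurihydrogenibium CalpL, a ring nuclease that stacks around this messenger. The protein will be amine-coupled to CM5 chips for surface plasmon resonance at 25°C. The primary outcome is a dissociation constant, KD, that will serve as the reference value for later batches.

The primary estimate will come from a series of surface densities. Densely coupled CalpL assembles with its neighbours and cleaves cA4. A 1:1 fit counts the departing products as dissociation, so a single dense surface makes binding look about 50-fold weaker.

We will couple CalpL to separate NHS/EDC-activated surfaces at 1000, 500, 250, 125, 62.5 and 31.25 nM in pH 5 acetate, then block for 7 min with 1 M ethanolamine, pH 8. The comparator will be 2′F-cA4, with its resistance to cleavage confirmed by HPLC.

Each ligand will undergo single-cycle kinetics at eight concentrations rising threefold to 189 nM, with 120 s association and 600 s dissociation at 30 μl/min. Double-referenced curves will be fitted 1:1, and KD plotted against immobilisation level.

We expect the comparator's KD to stay constant while the cA4 KD falls to meet it. Dilution will continue until that fall stops, despite the smaller signal, and surfaces above the plateau will be excluded from the estimate. The batch reference will be the plateau KD for cA4, reported beside the 2′F-cA4 KD.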